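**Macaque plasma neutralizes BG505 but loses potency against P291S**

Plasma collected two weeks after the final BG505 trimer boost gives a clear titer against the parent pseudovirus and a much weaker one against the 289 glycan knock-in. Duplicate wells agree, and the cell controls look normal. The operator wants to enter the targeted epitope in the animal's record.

The customary entry is "241/289 hole," but P291S defeats C3/V4 antibodies too. Retest with each knock-in (241, 289 and 465) and C3/V4 mutants, looking for less than 50% of parent ID50.

- If 241 reduces activity and C3/V4 changes barely do, suspect the hole, then exclude fusion-peptide binding.
- If 357–360 or 396 changes reduce it, record "C3-region."
- Refine that to C3/V4 when glycans 339/392 are needed and 241 is tolerated.
- Refine it provisionally to C3/465 when 465 escapes but 241 and 289 do not. T465N alone proves neither.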